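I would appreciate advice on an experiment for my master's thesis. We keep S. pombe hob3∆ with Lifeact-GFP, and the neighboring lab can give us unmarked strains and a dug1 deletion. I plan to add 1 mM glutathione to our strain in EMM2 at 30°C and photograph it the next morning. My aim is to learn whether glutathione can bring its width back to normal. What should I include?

Accept your neighbors' offer, because your present strain is likely to give a negative for a supplement that can work. With the degrading enzyme Dug1 intact, glutathione does not narrow even untagged hob3∆. With dug1 deleted, untagged cells reach roughly wild-type width, but Lifeact-GFP cells show no visible change. The reporter may mask the effect, or a change may go unseen without measurement.

1. Obtain or make untagged wild type, hob3∆ and hob3∆ dug1∆.
2. Grow each in liquid EMM2 for 16 hours at 30°C, with and without 1 mM glutathione, on three independent occasions.
3. Stain with calcofluor and measure width at the septum. Keep septum shape and staining intensity as separate scores.
4. Subtract treated width from untreated width within each genotype. The untreated double mutant is vital, since the deletion corrects much of the defect without any supplement.

Keep the reporter for illustrating large changes in actin patches, and build the thesis conclusion about shape on the untagged widths.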